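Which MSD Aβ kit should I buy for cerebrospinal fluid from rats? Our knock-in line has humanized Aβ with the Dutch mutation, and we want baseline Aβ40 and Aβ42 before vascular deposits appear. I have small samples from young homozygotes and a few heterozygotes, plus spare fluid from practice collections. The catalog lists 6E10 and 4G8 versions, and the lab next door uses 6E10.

A quick answer would rule out 4G8 because the Dutch substitution is in its epitope, and that could cost you the more sensitive assay. Binding can survive a substitution, while background and access to the peptide also affect detection. With Arctic, which changes the same position, 4G8 reportedly has the edge in young mouse brain. That is a single-source claim and establishes no winner for Dutch rat fluid.

Pool your spare homozygote fluid and put the same dilution series on both kits, starting as concentrated as volume permits. Include blanks and spiked aliquots. For each of Aβ40 and Aβ42, find the greatest dilution that remains above the quantification limit, dilutes proportionally and recovers its spike. Buy the kit that goes furthest. Curves made only from synthetic peptide cannot make this decision.

Treat concentrations as provisional until you calibrate with Dutch peptides, and give Aβ42/Aβ40 too, since equal under-reading cancels there. Analyze heterozygotes separately. They contain both rat and mutant peptides, which may be detected unequally, so that cancellation can fail.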